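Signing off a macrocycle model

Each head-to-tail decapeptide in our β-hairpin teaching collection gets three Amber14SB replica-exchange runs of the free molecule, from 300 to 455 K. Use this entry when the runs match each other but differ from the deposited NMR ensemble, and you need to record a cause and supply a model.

1. Plot the mismatched torsions over time, since all three runs may be stuck behind one coupled ψ flip.
2. Extend the ladder upward, changing nothing else. A shrinking 300 K population suggests a trap.
3. Try simulated tempering, then Amber96 ψ parameters separately, to distinguish sampler effects from torsional ones.
4. Consider solvent error only after seeing reversible crossings, because unequilibrated populations cannot show the model's preference.
5. Supply the largest cluster from an equal mix of protocols, as native folds tend to repeat and spurious ones differ. Its share is not an equilibrium probability.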